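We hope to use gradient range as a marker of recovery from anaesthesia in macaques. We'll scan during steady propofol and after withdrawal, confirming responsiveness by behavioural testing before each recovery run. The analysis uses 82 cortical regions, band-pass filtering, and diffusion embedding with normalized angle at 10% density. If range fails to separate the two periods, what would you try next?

One would ordinarily ask whether the animals had really woken, but your behavioural testing answers that. My question is whether the marker gets to see the change. Any index built from a trimmed and flattened copy of the data can stay still while the underlying system moves.

In your case the trimming removes all but eight or so links per region, and the flattening comes from normalized angle, which fits cosine similarities of 0 to 0.5 into the interval from 0.5 to 0.67. That probably costs sensitivity, although nobody should treat the mechanism as established. Recovery would look smaller than it is, and you might discard a useful marker.

I'd turn to kernel and density, and specify the alternatives now so that disappointment doesn't steer the choice. With an atlas like yours, the defaults can miss state differences that show up under cosine or at 50–90% density. The supporting data are limited, but they give little reason to spend time on alpha.

Keep alpha at 0.5, name cosine at 10% as the main analysis, and accompany it with normalized angle at 10%, 50% and 90%. Should any graph split into pieces, raise density across the whole dataset, since the inflated range could mimic recovery. Use identical settings for both periods in each comparison, report all the standardized effect sizes, and look for re-expansion that agrees in direction across settings.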